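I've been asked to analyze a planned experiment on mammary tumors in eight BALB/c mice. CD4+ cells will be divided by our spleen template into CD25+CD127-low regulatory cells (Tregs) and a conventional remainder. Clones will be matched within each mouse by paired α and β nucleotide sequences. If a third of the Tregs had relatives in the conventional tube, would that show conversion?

Chance matches between unrelated cells don't trouble me, since both chains must agree at the nucleotide level. I'm less comfortable letting a template from healthy tissue name cells in diseased tissue. A change of state can bring other populations under a marker, and their features get booked to the wrong cell. I remember that glia leaving blood-starved retina can stain for a neuronal marker and pass for axon growth. My equivalent would be Treg-like cells that keep CD127, making sharing among regulatory cells look like traffic between lineages.

In human breast tumors, on modest evidence, CD25+CD127+ cells can resemble activated Tregs and take part in much of the clone sharing. I can only suspect this in mice. I'll ask for CD25-negative, CD25+CD127-low and double-positive cells to be kept apart, with single-cell expression of Foxp3, Ccr8 and Ctla4. Then I'll calculate all three overlaps per mouse. Even if sharing persists with the CD25-negative cells, I'll report common ancestry and leave the direction of conversion open.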